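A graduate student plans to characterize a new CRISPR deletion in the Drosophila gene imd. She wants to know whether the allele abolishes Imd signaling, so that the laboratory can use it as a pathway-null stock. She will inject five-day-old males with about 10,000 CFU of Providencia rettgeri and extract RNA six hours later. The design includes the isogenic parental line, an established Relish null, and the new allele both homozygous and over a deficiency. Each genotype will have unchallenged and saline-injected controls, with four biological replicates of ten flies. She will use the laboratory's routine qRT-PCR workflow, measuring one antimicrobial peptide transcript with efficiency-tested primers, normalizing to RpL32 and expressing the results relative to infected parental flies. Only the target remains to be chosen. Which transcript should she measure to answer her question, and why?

A transcript can test for a pathway null only if it rises strongly when the pathway works and has little other means of rising. Providencia rettgeri is Gram-negative, and its DAP-type peptidoglycan is a strong stimulus for Imd. However, the injection also wounds the fly, and the infection can engage Toll and stress signaling, so some antimicrobial genes could respond even with Imd gone.

That consideration sorts the candidates. Drosomycin is driven mainly by Toll, so its induction would say little about this allele. Metchnikowin responds to both pathways, and the attacins and cecropins can receive some Toll input, which risks making a true null look leaky. Diptericin A depends very heavily on Imd and Relish, and at six hours it should be induced far above baseline, leaving a wide range in which to detect partial function.

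Could anything else make Diptericin misleading here? Its peptide is particularly important for controlling P. rettgeri, so mutants may carry more bacteria by harvest. That would strengthen the stimulus and tend to expose residual signaling, making a flat response more convincing. Six hours should also precede substantial death. Natural Diptericin variants affect resistance, but the isogenic parent provides a matched background and shows that the gene can be induced and detected.

The deficiency deserves a thought, because it removes neighboring genes as well, and Diptericin A lies fairly near imd on the right arm of the second chromosome. Even if the deficiency included it, the chromosome carrying the new allele would retain a copy. Halving the gene dose could not mimic the loss of a response of a hundredfold or more, and the homozygote provides a separate test.

The remaining controls make the result interpretable. Saline injection shows the contribution of wounding, while the Relish null defines what an inactive pathway looks like. If both new genotypes match that floor, the allele behaves as a null for this response. Reproducible induction above it would suggest residual activity, even at a few percent of the parental level.

The conventional choice is therefore the right one, and we can be confident in it. She should measure Diptericin A, also called DptA, and run the experiment as designed.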